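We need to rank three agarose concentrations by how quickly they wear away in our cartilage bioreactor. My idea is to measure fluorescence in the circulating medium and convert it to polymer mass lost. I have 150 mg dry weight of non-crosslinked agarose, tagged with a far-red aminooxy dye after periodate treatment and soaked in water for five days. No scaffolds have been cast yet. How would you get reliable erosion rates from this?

Water soaking can leave abundant uncoupled dye, whose escape would look like erosion. Remove it before casting, even if your washes look clean.

Keeping light out, rinse the agarose with acetone and dissolve it in 20 mL DMSO. Precipitate it fully with acetone, collect it and leave it overnight in 200 mL acetone. Rinse, dry and recast a sample.

Bleach several small spots inside that gel and monitor them for 500 seconds, following one for 1–2 hours. Repeat the purification until fluorescence no longer recovers. Only then calibrate fluorescence against polymer mass and measure erosion.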